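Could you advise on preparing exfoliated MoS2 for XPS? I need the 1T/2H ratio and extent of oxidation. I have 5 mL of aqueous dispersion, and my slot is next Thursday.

Drop-cast onto clean conductive silicon a day or two before your slot. Dry successive 10 to 20 µL drops under vacuum at room temperature until opaque, since heating converts 1T to 2H. Make a duplicate and store both under argon. Meanwhile, refrigerate the dispersion, dark and purged.

If it contains salts or surfactant, wash a portion by centrifugation, but also cast some unwashed, because washing removes soluble oxidation products.

Request Mo 3d (including S 2s), S 2p, O 1s, C 1s and a survey, using about 20 eV pass energy for narrow scans and no sputtering. Expect Mo 3d5/2 near 229.3 eV for 2H, about 0.8 eV lower for 1T, and near 232.5 eV for Mo(VI). Quantify oxidation from molybdenum, since silicon contributes oxygen, and bring bulk MoS2 to fix the 2H lineshape.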